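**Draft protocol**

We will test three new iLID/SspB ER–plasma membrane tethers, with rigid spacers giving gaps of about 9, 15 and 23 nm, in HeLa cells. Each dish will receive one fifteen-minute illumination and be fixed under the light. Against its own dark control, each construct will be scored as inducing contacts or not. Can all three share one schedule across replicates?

**Comments**

Native junctions could be mistaken for induced ones, but the dark controls cover that.

Varying the length of links that act collectively can shift their timing, probably by changing how many engage. Longer spacers make these contacts grow faster and larger, and clear more slowly and less fully. That matters when comparing amounts or relying on recovery. You ask only whether contacts appear, with no recovery period, and allow about ten formation half-times for the slowest tether. One schedule will do.

1. Transfect light and dark dishes for each construct.
2. Illuminate for fifteen minutes and fix as drafted.
3. Score coded images of the plasma membrane partner.
4. Repeat with three independent transfections.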